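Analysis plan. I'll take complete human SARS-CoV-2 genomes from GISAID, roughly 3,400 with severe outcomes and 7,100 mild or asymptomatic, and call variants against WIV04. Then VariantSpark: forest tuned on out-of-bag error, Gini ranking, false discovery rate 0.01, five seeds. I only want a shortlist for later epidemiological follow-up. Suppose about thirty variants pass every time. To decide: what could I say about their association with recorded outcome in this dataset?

The two-to-one imbalance could tilt predictions towards mild disease, but 3,400 severe cases give the trees ample information. It might reorder borderline variants, but is unlikely to create or erase strong signals.

Ancestry matters more. VariantSpark was developed for human genomes, where recombination separates most distant loci and participants can be treated as roughly independent. SARS-CoV-2 is largely clonal, so mutations travel together, and lineages track date, country and submitting laboratory, all of which influence recorded severity. Your thirty variants could easily represent a handful of lineages. Five seeds show stability of the algorithm, but share all the same sampling biases, and the nominal 1% false discovery rate does not cover those biases. This would undermine a causal claim, but a lineage marker can still be associated with the recorded label.

You can say that these variants are reproducibly informative about recorded outcome in this dataset and form a reasonable shortlist for follow-up. You cannot yet call them thirty independent effects or causes of severity. Gini importance gives no direction, so report each variant's frequency in both outcome groups, group those that co-occur, and carry lineage, date, location, submitter and available patient factors into the follow-up.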